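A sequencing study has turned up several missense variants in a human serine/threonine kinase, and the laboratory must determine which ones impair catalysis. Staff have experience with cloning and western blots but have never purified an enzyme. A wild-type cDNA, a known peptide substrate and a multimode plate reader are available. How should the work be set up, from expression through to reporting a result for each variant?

I would express tagged kinase in HEK293T cells, immunoprecipitate it and measure peptide phosphorylation on the beads with ADP-Glo. This uses your existing skills and avoids conventional purification. Clone FLAG-tagged wild type, each variant and a kinase-dead control, such as the catalytic aspartate changed to asparagine, and sequence every plasmid. Include a known benign variant if possible.

Transfect one 10 cm dish per construct with 5 to 10 µg DNA and harvest at 48 hours, stimulating first if the kinase needs activation. Lyse in 1% Triton buffer with protease and phosphatase inhibitors, then capture on 20 µl of anti-FLAG beads. Wash three times, once with 0.5 M NaCl, and twice more in kinase buffer, because contaminating ATPases also generate signal.

Start with 40 mM Tris pH 7.5, 10 mM magnesium chloride, 0.1 mg/ml BSA, 50 µM DTT, 50 µM ultrapure ATP and 100 µM peptide, shaking for 30 minutes at 30 °C. Develop the supernatant in white plates alongside ADP standards. Before testing variants, find a wild-type amount and time that give linear rates, under 20% ATP consumption and at least five times the kinase-dead signal. Include empty-vector and no-peptide controls, and blot the assayed beads against a wild-type dilution series.

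Subtract background, normalize to kinase amount and report percent of wild type with confidence intervals from at least three independent transfections, naming the tag and host. Set categories beforehand, for example severely impaired below 20%, reduced at 20 to 70% and no clear defect above that. Report expression separately, calling barely expressed variants not assessable. Normal peptide activity does not establish that a variant is benign.

If background stays high, elute with FLAG peptide or switch to a Twin-Strep tag. If the kinase is known to be active from E. coli, His-tagged protein from gravity nickel columns is cheaper and better for follow-up kinetics. If you need GST or MBP for solubility, confirm those results with a second tag or after cleavage, since a large fusion partner may hide or exaggerate a variant's defect even when wild type behaves normally.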